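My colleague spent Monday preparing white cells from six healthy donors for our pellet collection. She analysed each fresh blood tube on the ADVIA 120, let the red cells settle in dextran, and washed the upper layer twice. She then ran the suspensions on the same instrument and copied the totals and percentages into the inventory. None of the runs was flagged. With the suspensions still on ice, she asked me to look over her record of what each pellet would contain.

Replace the suspension percentages with a cytospin count or lineage-marker flow cytometry, and do it before freezing. That was my main correction. Her handling was fine, but even mild dextran isolation causes neutrophils to shed myeloperoxidase. Since the ADVIA sorts cells by that stain, it calls some of them monocytes, and it need not raise a flag. Neutrophils so outnumber monocytes that losing a tenth of them to the wrong gate could roughly double the monocyte figure.

Her fresh-blood results can stay as donor values. Her totals can stay too, provided they came from the baso channel, whose nuclear measurement is unaffected. She should dispense a volume equal to the desired cell number divided by that concentration, multiply the new fractions by the cells per pellet, and enter the method used. Flow is the better choice for precise monocyte numbers.

As this effect rests on one laboratory's observations, I also suggested inspecting her paired plots for neutrophils that have shifted left in peroxidase while the baso pattern has held still.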